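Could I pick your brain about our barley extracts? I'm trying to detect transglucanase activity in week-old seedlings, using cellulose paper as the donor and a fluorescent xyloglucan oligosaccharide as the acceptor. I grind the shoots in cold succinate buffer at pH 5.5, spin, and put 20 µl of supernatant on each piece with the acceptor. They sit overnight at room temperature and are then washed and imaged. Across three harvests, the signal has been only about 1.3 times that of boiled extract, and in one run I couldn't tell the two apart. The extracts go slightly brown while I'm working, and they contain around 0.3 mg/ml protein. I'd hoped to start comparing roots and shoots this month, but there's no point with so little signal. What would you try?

I'd suspect the extraction first. Browning suggests that oxidised phenolics are damaging your protein, and much of the enzyme may be staying in the wall pellet. Activity on cellulose is also usually far below that on xyloglucan, so small losses matter.

I'd work through it in this order:

1. Make a stronger, protected extract. Grind young basal shoot tissue in 2–3 ml per gram of cold 0.3 M succinate, pH 5.5, with 10 mM calcium chloride, 10 mM fresh ascorbate and 2% insoluble PVPP. Leave it on ice for an hour to release wall-bound enzyme, then spin. Desalt and concentrate it five- to tenfold on a 10 kDa filter.
2. Improve the donor. Soak the paper overnight in 6 M NaOH (wear goggles and gloves), wash it to neutrality and dry it, which makes the cellulose more accessible. Include 3% BSA (30 mg/ml) in the assay, adding it to the controls after boiling. A routine 0.1% can be too little, probably because enzyme still sticks to the fibres and reaches few chains. Barley's needs may differ, so once you have a signal, try 0–10% and keep the lowest dose giving near-maximal labelling.
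3. Keep the papers wet. A 20 µl spot dries readily, so seal them in a humid chamber.
4. Lower the background. Wash for two hours in ethanol/formic acid/water (1:1:1), then overnight in water, because free acceptor can cling to paper. Papers lacking extract or acceptor will distinguish retained label from extract fluorescence.

The quickest diagnostic is to test old-style and new extracts on plain, alkali-treated and xyloglucan-coated paper, each with a boiled control. For coating, dip in 1% tamarind xyloglucan and dry. Seedling extracts should label that clearly within a few hours. If they don't, the extract or acceptor is at fault. If only the coated paper lights up, even with high BSA, your extraction works and cellulose activity is probably just low.

In that case, switch to a tritiated acceptor and scintillation counting for sensitivity. An Equisetum extract makes a good positive control on cellulose.

Before comparing roots and shoots, aim for at least three times the blank and a signal proportional to extract dose. Confirm that cellulase releases the label while a xyloglucan-specific endoglucanase doesn't, since extracts carry their own xyloglucan.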